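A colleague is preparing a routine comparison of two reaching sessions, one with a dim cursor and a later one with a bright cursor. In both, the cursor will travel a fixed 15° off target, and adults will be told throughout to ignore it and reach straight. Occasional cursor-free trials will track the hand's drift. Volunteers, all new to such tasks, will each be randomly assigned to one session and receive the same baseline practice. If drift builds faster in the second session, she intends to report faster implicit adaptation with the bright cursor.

Her reading is sound. Faster drift on cursor-free trials deserves suspicion when the same people relearn a rotation while switching between deliberate aiming and reaching straight. There, probes can show an early advantage even though the aftereffect shrinks, a pattern whose early part rests on weak, retrospective evidence.

Here each volunteer attends just one session, so the second session is still a first exposure. Nobody brings leftover adaptation, a remembered aim or any other saved learning of the perturbation. The instruction also stays the same on every trial, leaving no compensating aim to drop when the cursor disappears. Neither group goes through washout, and their baseline practice is equal, so normal feedback cannot have suppressed one group more through extra practice.

She should subtract each person's baseline direction, average the cursor-free hand angles over the same early window, and compare the two independent groups. If the bright-cursor group is reliably ahead, she should report faster implicit adaptation in that condition, as planned.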